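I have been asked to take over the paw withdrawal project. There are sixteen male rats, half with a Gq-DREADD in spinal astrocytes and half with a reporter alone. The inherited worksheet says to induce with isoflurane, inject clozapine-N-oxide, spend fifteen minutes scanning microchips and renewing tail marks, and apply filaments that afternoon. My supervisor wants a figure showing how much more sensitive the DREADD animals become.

What will these animals be feeling when the drug takes hold? Very little, and that could erase my effect. Astrocyte activation seems to strengthen pain synapses when accompanied by ordinary touch and movement, but depresses them otherwise. Anesthetizing both groups equally would only give me a well-matched null. I will do the chores beforehand, habituate everyone to handling, dose awake, and log free movement for at least fifteen minutes. Behavior alone cannot separate missing touch from isoflurane's own action, but conscious dosing avoids both. A few spare rats can confirm the response.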